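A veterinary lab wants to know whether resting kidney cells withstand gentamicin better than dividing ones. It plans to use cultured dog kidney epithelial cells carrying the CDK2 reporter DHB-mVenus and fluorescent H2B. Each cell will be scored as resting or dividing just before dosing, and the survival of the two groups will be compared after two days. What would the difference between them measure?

Start from what the dividing group contains. In cultured human epithelial cells, stress rapidly makes between a fifth and most of the cycling cells quiescent. Assume dog cells can switch too, and treat protection there as unsettled.

Let f be the fraction converting, and Q, C and P the survival of already quiescent, converting and persistently cycling lineages. The group labeled dividing survives at fC + (1 − f)P. If converters fare like quiescent cells, the measured gap is (1 − f)(Q − P). It shrinks toward zero as conversion rises, however strong the protection.

Separating these terms requires each lineage's history. Image every 12 minutes, from 16–24 hours before dosing until two days after, reading the reporter's cytoplasmic/nuclear ratio. Count conversion when daughters stay at or below 0.5 from 3 hours after anaphase, or activity falls below 0.6 without mitosis.

The lab should therefore plot three Kaplan–Meier curves and cross-check them against groups that genotype fixes beforehand: wild-type and p21-knockout cells, each given gentamicin or vehicle.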